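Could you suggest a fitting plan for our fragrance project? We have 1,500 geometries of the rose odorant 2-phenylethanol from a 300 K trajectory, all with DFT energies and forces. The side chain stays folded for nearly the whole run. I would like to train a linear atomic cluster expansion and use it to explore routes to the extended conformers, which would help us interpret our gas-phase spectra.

Most people would center the energies and keep the model with the lowest test error, but your test frames reveal little about unfolding. Because the expansion's interactions disappear at large separation, centering assigns loose atoms the same energy as your odorant. This reshapes the unsampled surface, and a side-chain barrier can come out as a trough.

Start instead by calculating isolated carbon and oxygen as triplets and hydrogen as a doublet, with your existing DFT settings. Lock the one-body terms to those energies. Subtract the appropriate value for every atom from each total energy, unless your software does so already, and fit the remainder together with the forces. Keep the large negative offset, with no further centering or free intercept, since it makes the model represent binding.

Next, compute a few DFT scans reaching beyond the folded basin. Tune the regularization against these as well as validation errors, accepting slightly poorer scores for a sound curve.

Support for this approach comes from little direct testing, and barriers may be overestimated, so verify your final pathways with fresh DFT points before interpreting spectra.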